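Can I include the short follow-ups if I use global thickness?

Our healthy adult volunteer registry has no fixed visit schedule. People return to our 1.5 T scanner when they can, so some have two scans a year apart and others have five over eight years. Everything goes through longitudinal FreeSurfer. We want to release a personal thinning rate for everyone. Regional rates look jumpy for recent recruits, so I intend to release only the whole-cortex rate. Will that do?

The global rates will look calmer, but will distinguish people only about as well as a typical region, perhaps slightly better. The real spread of thinning rates contracts under averaging roughly as much as the noise does. Irregular scheduling leaves that balance intact.

Give each schedule its own reliability, S/(S + E/T). To get T, subtract the person's mean scan time from each scan time in years, square, and add. Two scans one year apart give 0.5. Five evenly spaced over eight years give 40, so their slope's error variance is eighty times smaller. Going global cannot close that gap.

For S, use volunteers with four or more scans covering over four years. Adjust for curved age trends, sex and scanner, then take the variance of their percent-per-year slopes. For E, rescan some volunteers a week later and halve the variance of their percentage differences. Try comparable outside cohorts as well, since the best-looking measure often changes with the source.

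Release the reliability beside each rate, noting that it assumes linear change and independent visit errors, and flag the one-year rates as mostly noise.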